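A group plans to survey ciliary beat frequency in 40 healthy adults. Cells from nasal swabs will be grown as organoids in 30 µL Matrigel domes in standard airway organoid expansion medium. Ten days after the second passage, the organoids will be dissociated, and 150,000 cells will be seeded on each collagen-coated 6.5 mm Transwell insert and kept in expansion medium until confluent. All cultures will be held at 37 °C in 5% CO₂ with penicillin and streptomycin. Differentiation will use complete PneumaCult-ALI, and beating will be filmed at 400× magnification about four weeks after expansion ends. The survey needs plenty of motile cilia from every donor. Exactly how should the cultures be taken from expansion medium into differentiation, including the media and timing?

The obvious route is to lift the cultures to air at confluence and switch straight to PneumaCult-ALI, so let's see whether anything here argues against it.

Will we have enough cells? A 6.5 mm insert has about 0.33 cm² of membrane, and 150,000 divided by 0.33 is roughly 450,000 cells per cm². That is generous, but attachment and growth will vary among 40 donors, so we should time the switch by each culture's appearance.

Could expansion signals follow the cells into differentiation? The medium contains growth factors and pathway inhibitors, but these are soluble, and emptying both chambers followed by regular feeding will dilute them away. Blending the two media would only prolong that exposure.

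Would a few submerged days in differentiation medium ease the transition? They might help a fragile sheet seal, but submersion tends to suppress ciliation, and an intact monolayer can already feed through the membrane. Nor should the nasal origin or two organoid passages be an obstacle, since early-passage basal cells normally retain their ability to make ciliated cells.

Finally, cilia could form well and still look slow because secretions have nowhere to drain on an insert. That matters directly for a frequency survey.

We would therefore use the usual direct switch. Keep about 200 µL of expansion medium above and 500 µL below, changing it every two days until fully confluent, probably within a week. That day, remove it from both chambers, add 500 µL of complete PneumaCult-ALI, including heparin and hydrocortisone, below only, and leave the top exposed to air. Feed basally every two days and film on day 28 after each culture's airlift.

We expect beating by two to three weeks and plentiful cilia by four. We are confident for most donors, though less so for all 40. As precautions, seed spare inserts for each donor, and rinse off mucus with warm saline weekly from day 14, with the last rinse a day before filming.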